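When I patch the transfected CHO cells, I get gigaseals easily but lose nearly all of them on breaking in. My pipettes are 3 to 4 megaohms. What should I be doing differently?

Most likely the break-in is too forceful, since 3 to 4 megaohms is fine for CHO cells and your seals form well. I'd work through these in order.

1. Make the rupture gentler. Release suction after sealing, hold at -60 to -70 mV and wait 30 to 60 seconds. Give brief suction pulses by mouth or with a 1 mL syringe, starting lightly and stopping as soon as the capacitive transients appear. For stubborn patches, combine light suction with a 0.1 to 0.5 ms zap.

2. Check the cells by patching untransfected ones from the same passage, which is the quickest way to narrow things down. If those survive, reduce the DNA, remove the transfection reagent after 4 to 6 hours and choose smooth, moderately fluorescent cells at 24 to 48 hours. Very flat cells tear easily, so replate a few hours before recording, and replace coverslips after about 45 minutes on the rig.

3. Measure your solutions, especially if untransfected cells fail too. Aim for an internal about 10 mOsm below the bath, such as 290 against 300, at pH 7.2 with 5 to 10 mM EGTA if your experiment allows. Swelling, shrinking or blebbing after entry points here. Try a fresh, filtered aliquot or a colleague's working internal.

4. Rule out movement. Watch the tip at high magnification while applying suction in the bath. If it jumps, replace the holder seal and secure the tubing. Approach only until you see a slight dimple.

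Also check that the seal is really gone. A large expressed conductance can look like a leak immediately after break-in, so see whether the current reverses where expected or disappears with a blocker.

If you still lose them, a fluoride-based internal often helps considerably, although it disturbs calcium and G protein signalling. Otherwise, avoid rupture altogether with perforated patch, using about 200 µg/mL fresh amphotericin B and allowing 10 to 20 minutes for access.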